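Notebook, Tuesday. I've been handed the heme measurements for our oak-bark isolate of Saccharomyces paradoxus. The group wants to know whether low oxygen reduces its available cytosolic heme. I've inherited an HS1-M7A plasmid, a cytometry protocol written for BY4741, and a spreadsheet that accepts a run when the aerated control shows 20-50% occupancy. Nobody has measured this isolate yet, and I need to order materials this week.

I shouldn't adopt that acceptance window. It reflects BY4741's damaged HAP1, and a wild isolate probably has a working copy. In S. cerevisiae, functional Hap1 keeps free heme low in perfectly healthy cells, usually leaving M7A almost empty. If that holds here, I'd reject good controls and miss the decrease I'm looking for.

So I'll sequence HAP1 and order the high-affinity HS1 as well. It is around 70% occupied in W303, but that estimate is thin, and I can't assume it carries across species.

My pilot will read both sensors in replicate aerated cultures. For each, I'll get R_empty by depleting heme and R_full by permeabilizing cells and saturating with hemin. With R as eGFP/mKATE2, occupancy is (R − R_empty)/(R_full − R_empty). Both fluorophores need oxygen to mature, so I'll also check the limits under low oxygen.

I'll keep whichever sensor can fall furthest relative to scatter, and I expect HS1. If HS1 is well loaded, I'll accept a near-zero M7A reading as normal. Total heme gets its own assay.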